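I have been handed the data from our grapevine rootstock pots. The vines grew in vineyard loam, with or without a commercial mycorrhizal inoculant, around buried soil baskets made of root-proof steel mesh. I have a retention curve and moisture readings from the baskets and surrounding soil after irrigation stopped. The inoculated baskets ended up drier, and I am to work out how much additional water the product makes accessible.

I cannot simply subtract treatments. Even tightly packed loam may lose hydraulic contact with mesh while drying, and hyphae might just reconnect it.

I will saturate fungus-free cores with and without our mesh at mid-height, then let their tops evaporate while logging potentials above and below that level. Matching each pot's outside potential to the upper sensor gives two lower readings, which my retention curve converts into predicted basket moistures.

If controls match the mesh prediction and inoculated baskets match the no-mesh prediction, I have detected nothing that continuous soil would not supply anyway.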